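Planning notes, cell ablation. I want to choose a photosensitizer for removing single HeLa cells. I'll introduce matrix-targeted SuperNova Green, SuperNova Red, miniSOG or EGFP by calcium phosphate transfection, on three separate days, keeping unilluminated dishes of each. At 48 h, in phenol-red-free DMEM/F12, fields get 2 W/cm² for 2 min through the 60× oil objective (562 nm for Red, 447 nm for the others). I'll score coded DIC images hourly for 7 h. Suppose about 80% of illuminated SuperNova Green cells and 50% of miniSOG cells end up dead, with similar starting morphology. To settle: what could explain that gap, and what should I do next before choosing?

The obvious reading is that SuperNova Green kills more effectively than miniSOG under these conditions. It could be more abundant in the matrix, absorb more light or make more damaging reactive oxygen species there, and miniSOG also depends on loading with cellular flavin.

Could the light itself be responsible? The dose is 240 J/cm², enough to take blue-light toxicity seriously. However, both groups get the same wavelength, dose and medium, so direct damage would add a shared background without creating a 30-point gap. Illuminated EGFP cells already measure that background, and the unilluminated dishes cover toxicity from transfection and expression. Coded scoring and similar starting morphology make observer bias or sicker cells unlikely explanations.

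Next I'll tabulate deaths by transfection day against those controls, and include Red's result, remembering its different wavelength. I'll then try shorter exposures with the best performer and check that untransfected neighbours survive. I needn't resolve the mechanism to choose a tool. Provided the gap recurs across days, the obvious reading holds, and I'd pick SuperNova Green over miniSOG.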